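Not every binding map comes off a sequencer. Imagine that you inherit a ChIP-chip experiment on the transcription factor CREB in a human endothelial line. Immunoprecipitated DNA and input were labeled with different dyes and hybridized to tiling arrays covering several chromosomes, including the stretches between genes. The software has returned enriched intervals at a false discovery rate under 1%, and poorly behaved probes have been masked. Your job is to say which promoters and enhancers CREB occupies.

You might simply annotate every interval. Remember, though, that the array reads the same kind of immunoprecipitate a sequencer does, nonspecific DNA included. Its statistics cannot promise that a site will hold up in another experiment. CREB binds open chromatin, so calls in closed chromatin are doubtful. In sequencing data these can make up a quarter of the list or more, mostly far from promoters, where they pass for enhancers.

The remedy carries over. Fetch DNase-sensitive regions for these cells or a near relative, such as primary endothelial cells. Locate the strongest stretch of each interval, about 250 bp if probe spacing allows, and count it as a site only when it directly overlaps one of those regions. Set the others aside before naming any enhancers.

How much this helps on your arrays is something you must measure. Sample about twelve sites, twelve rejects, and twelve open regions without signal at random, and run qPCR on two new ChIPs. Only the sites should regularly reach twice the negative control level. And never impose this rule on a pioneer factor, which really can bind closed DNA.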